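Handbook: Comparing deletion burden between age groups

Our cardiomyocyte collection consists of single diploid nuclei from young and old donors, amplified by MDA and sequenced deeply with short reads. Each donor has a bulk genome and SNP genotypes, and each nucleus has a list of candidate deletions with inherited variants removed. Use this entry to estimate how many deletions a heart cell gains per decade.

1. Phase candidates to heterozygous SNPs. Permit one reference-like read on the deleted haplotype and no supporting reads opposite. Misalignment disguises deletion reads, so permitting none sacrifices roughly 30% of real events.
2. Per nucleus, fit k1 + k2·exp(−k3(c−2)), all parameters nonnegative, to candidates with c supporters divided by positions with c phaseable reads. Artifacts form the decaying term. Omit failed or nondecaying fits.
3. Take the lowest support cutoff leaving under 10% expected artifacts, because tolerance admits chimeras.
4. Regress genome-scaled k1 on age, accounting for donor. Raw counts miss unphaseable sequence.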